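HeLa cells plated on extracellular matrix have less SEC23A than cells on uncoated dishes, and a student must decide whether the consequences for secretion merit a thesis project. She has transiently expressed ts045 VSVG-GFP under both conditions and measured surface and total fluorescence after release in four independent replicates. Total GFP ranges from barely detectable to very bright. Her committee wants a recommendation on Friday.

The wide range of GFP means that these cells place very different demands on a partly reduced export system.

**Why could an overall average make her drop a good project?** Most cells carry modest loads, which SEC23B probably handles. They may show little change while the brightest lose roughly a quarter of their transport. Pooling dilutes that loss, and excluding bright cells conceals it.

**What should she calculate?** She should divide surface by total signal, after background subtraction, for all healthy, cargo-positive cells. In each replicate, the brightest fifth of uncoated controls defines high expression, and the remainder defines low and medium. Using the same boundaries for matrix, she reports R = matrix median / uncoated median for every class. Across replicates, she tests log R(high) against zero, then log R(high) − log R(low).

**What would justify continuing?** She needs a reproducible deficit in high expressers that survives shifting the cutoff. Evidence for the expected size is sparse, so her own transport-versus-expression curves should guide her. Whether endogenous cargo is affected would remain a question for the thesis.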